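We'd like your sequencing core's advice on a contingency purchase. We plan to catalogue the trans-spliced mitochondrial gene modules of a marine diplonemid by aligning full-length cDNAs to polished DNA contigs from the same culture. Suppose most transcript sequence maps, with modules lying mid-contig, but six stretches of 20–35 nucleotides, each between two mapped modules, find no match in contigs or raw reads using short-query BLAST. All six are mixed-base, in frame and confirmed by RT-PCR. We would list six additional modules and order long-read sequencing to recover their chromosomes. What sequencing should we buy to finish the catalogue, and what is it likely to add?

Long reads help when sequence has been sampled but cannot be assembled, which is plausible for diplonemid mitochondrial circles with their extensive shared repeats. Here, however, the stretches are also missing from the raw reads, so assembly failure does not explain them. Six rare chromosomes could have escaped sampling, but good recovery of the other modules makes that less likely. RT-PCR confirmation largely removes library artefacts, and using one culture makes strain differences improbable.

The remaining assumption is that a transcript resembles its DNA closely enough for BLAST to find it. Diplonemid mitochondria can violate this. They append uridines at module junctions, although that alone would not produce mixed-base stretches. They also carry out densely clustered C-to-U and A-to-I editing, which appears in cDNA as C-to-T and A-to-G changes. A stretch of 20 to 35 nucleotides with many such changes could lose every usable alignment seed while remaining mixed-base, in frame and reproducible. Its template could be a separate module or simply the edited end of a neighbour whose alignment stopped early. A stretch assembled from several tiny modules would also escape the search. In either case, six gaps need not mean six modules.

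Because the flanking modules lie mid-contig, their adjoining DNA is already available. Compare each stretch with those extensions, then with all contigs and reads, after collapsing A with G and C with T on both strands. Genuine hits should show mismatches running consistently in the editing direction. For anything left over, look for shorter exact pieces within the module-bearing regions, where position helps to exclude chance matches.

Buy no sequencing for now, and list the six as unassigned transcript segments. Their templates are probably already in the data, most plausibly disguised by editing. Long reads would likely add complete chromosome structures but few or no missing coding sequences.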